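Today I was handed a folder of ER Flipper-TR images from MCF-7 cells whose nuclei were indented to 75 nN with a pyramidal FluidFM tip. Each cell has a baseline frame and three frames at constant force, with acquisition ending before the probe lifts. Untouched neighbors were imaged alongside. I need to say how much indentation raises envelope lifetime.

I would normally subtract baseline and credit the increase to indentation, which goes wrong if frames follow a pyramid's withdrawal. Pulling out seems to add stress, raising envelope and ER lifetimes further. Here, every frame precedes retraction, so that cannot contribute.

I'll therefore subtract each cell's baseline envelope lifetime from its mean during the hold, check against drift in the neighbors, and report the loading response. For recovery or cytoskeletal drug work, I'd choose sharpened cylinders, which load locally, avoid the rise and can unmask drug effects. Today's question needs only the subtraction.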